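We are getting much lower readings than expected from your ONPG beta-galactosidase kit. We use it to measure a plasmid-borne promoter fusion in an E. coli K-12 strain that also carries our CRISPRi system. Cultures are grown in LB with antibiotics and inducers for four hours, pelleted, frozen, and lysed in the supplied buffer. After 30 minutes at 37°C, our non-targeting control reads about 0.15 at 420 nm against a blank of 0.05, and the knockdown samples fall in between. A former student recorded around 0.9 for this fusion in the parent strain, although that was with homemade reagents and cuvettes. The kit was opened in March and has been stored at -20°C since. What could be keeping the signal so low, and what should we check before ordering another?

My best bet is that the cells contain little enzyme, because even your non-targeting strain differs from the parent that gave 0.9. If you induce dCas9 with arabinose and your promoter depends on cAMP-CRP, the usual 0.2% could be lowering expression in every sample. In that case, try leaving it out, since uninduced pBAD can leak enough dCas9 for strong knockdown. High dCas9 levels can also burden cells, so with other systems try less inducer. Check too that the two plasmids have compatible origins and separate selection.

The old reading may not be comparable either. If you now use a plate, 100 to 200 µl gives roughly 0.3 to 0.6 cm of light path, and the student may have used more cells or a longer incubation. Compare activities corrected for path length, time, culture volume and OD600.

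Incomplete lysis comes next, especially if the buffer was designed for mammalian cells. Degraded reagents are less likely after storage at -20°C.

To separate these in one experiment, grow the parent fusion strain, your non-targeting strain and one likely strong guide, each with and without the CRISPRi inducer. Include MG1655 with 1 mM IPTG as a positive control. Process half of each culture as usual, and permeabilize the other half fresh in 1 ml of Z buffer with two drops of chloroform and one of 0.1% SDS. Assay both with the kit substrate.

If only the non-targeting strain or the induced controls are low, the cause is biological. If omitting the inducer restores the control while the guide still represses, run your knockdowns that way. If chloroform restores the signal, switch to it or add lysozyme to your lysis. MG1655 should turn yellow within minutes, so if it fails both ways, repeat with fresh ONPG at 4 mg/ml. Replace the kit only if that rescues it.

If the fusion is simply weak, use more lysate or incubate until the control reaches 0.6 to 0.9, recording the time. Your present window of 0.1 above blank is too narrow to rank knockdowns.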